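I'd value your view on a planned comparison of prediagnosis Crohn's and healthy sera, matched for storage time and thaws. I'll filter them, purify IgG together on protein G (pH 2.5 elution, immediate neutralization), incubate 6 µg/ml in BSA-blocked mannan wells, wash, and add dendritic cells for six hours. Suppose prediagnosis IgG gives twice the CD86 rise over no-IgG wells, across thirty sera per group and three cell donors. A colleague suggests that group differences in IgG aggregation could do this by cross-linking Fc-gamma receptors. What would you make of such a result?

I'd take it as good evidence that prediagnosis IgG, once captured on mannan, activates dendritic cells more strongly than healthy IgG does.

Could aggregation produce that? Acid elution can certainly aggregate some IgG, and aggregates do cross-link Fc-gamma receptors. But both groups have matched storage and thaws, are filtered, and go through the same brief acid exposure together, so I'd expect handling damage to be similar. Then there is the order of the steps. You add dilute IgG to blocked wells and wash before the cells arrive, which removes unbound material, including soluble aggregates. What remains is mainly antibody held on mannan, and that is already arrayed for receptor cross-linking. Aggregates would have to be consistently commoner across thirty prediagnosis samples and stick through blocking and washing in amounts that rival specific binding. Nothing here suggests either.

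So I'd report the twofold difference as greater activating capacity of the mannan-bound IgG, whether that comes from more anti-mannan antibody or more activity per molecule.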